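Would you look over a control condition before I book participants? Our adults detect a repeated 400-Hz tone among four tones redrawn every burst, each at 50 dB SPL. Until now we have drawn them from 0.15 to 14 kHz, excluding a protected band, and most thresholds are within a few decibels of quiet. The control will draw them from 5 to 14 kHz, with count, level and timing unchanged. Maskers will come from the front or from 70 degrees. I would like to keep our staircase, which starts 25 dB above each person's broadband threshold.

Your existing staircase should work. Narrowing a sparse random masker causes trouble when the remaining tones are confined to a few octaves around the signal. The signal then stops standing out, and thresholds can climb far beyond what density predicts. Your lowest masker frequency is 5 kHz, more than three and a half octaves above 400 Hz. You are removing the signal's confusable neighbors, and moderate tones that far above it deliver negligible energy to its auditory filter. Expect thresholds near quiet.

Run it in the ordinary way.

1. Calibrate both loudspeakers at the head position over the frequencies you will use. Keep the bursts smoothly ramped, and confirm that playback produces no audible low-frequency distortion.
2. Measure each person's quiet threshold at 400 Hz.
3. Start 25 dB above the broadband threshold, as you propose, with your current steps, limits and stopping rule. You need no additional headroom.
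4. Interleave broadband and control runs at both masker positions in the same people, so that practice affects them equally.
5. Calculate masking as masked minus quiet threshold. Anyone who struggled with the broadband masker will probably improve in the control.
6. Calculate spatial release as co-located minus separated threshold within each range.
7. Read that release alongside the amount of masking. If the co-located threshold is already at quiet, release near zero simply means that there was nothing to remove.

The first participant's tracks will provide the routine check that levels settle where expected. If they sit well above quiet in the control, inspect the playback and instructions. You can go ahead and book the sessions.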